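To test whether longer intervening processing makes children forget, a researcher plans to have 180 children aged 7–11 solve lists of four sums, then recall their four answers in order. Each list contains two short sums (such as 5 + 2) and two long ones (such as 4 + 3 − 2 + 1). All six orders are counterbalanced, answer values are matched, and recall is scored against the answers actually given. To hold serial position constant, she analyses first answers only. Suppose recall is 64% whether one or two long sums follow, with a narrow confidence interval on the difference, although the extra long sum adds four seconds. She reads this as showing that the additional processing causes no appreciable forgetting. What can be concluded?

Four extra seconds and no drop in recall does look persuasive. At 64% there is room to move either way, and the narrow interval means we can't just blame noise. Matching the answer values deals with some numbers being easier to remember, and scoring against the child's own answers stops arithmetic slips counting as forgetting. Taking only first answers fixes both the position in the list and the position in recall.

But let's see which lists end up on each side. Every list has exactly two long sums. If two long sums follow the first answer, the first sum must have been short. If only one follows, the first sum must have been long. So she is comparing the answer to a short sum after a longer delay with the answer to a long sum after a shorter delay. Counterbalancing can't separate those, because the link holds in all six orders.

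Would that matter if the numbers themselves are matched? It could. A child solving 5 + 2 produces one result, whereas a child solving 4 + 3 − 2 + 1 passes through 7 and 5 before reaching 6, and those running totals may compete with the answer at recall. That would handicap exactly the answers that get the shorter delay. Say answers to short sums would be recalled 72% of the time with one long sum following. If the extra processing costs eight points, and coming from a long sum also costs eight, both conditions land on 64%.

Of course, both costs might be zero, or the extra effort might even make an answer more memorable. Her comparison can't tell us, and the narrow interval only pins down the combined effect.

So she can conclude that first-answer recall is similar in these two kinds of list, but not that the extra processing causes no appreciable forgetting. To test that, she should drop the two-short, two-long rule and vary the number of later long sums while holding the first sum's type fixed.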